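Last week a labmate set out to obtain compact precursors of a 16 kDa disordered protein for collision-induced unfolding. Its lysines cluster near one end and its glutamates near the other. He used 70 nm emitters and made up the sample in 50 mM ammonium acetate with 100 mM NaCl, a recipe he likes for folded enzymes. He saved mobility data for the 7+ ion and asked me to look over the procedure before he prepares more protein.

I would change the buffer first. Salt can make folded proteins appear smaller, but here it screens the attraction between the two ends. The chain opens and sprays as more highly charged, extended ions, which sodium adducts do little to tighten.

Ionic strength is I = ½Σcᵢzᵢ², summed over the concentration and charge of every ion, including volatile ones. His recipe gives 150 mM. He should omit NaCl and also reduce the ammonium acetate to about 20 mM, if the protein tolerates it.

The 7+ ion alone cannot show population escaping to higher charges. He should record every charge state in both buffers with the same emitter size and gentle source settings. He should then normalise each cross section distribution to unit area, multiply it by that state's share of the intensity, and sum them. After comparing means and compact fractions across replicates, he can choose an intense, low-charge precursor with compact mobility.

The effect has been little tested across proteins. A folded control of similar mass, which should not expand, will help him check it.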